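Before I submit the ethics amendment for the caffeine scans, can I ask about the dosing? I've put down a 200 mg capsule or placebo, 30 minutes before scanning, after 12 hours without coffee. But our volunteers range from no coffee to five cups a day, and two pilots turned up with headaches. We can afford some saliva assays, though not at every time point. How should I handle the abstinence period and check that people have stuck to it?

I'd keep 12 hours, but recruit low to moderate consumers, roughly one or two cups daily. Withdrawal typically starts at 12 to 24 hours and peaks later, so extending abstinence would probably worsen the headaches. If you need the full range, model habitual intake, since caffeine may simply reverse withdrawal in heavy users.

1. Scan at a consistent morning time, and also prohibit tea, cola, energy drinks, chocolate and caffeinated medicines.
2. Collect saliva before every capsule, and tell volunteers it may be tested. Prioritize these baseline assays, freezing any later samples.
3. Prespecify a cutoff, commonly around 1 to 2 µg/mL, remembering that compliant heavy users can exceed it.
4. Record withdrawal symptoms before and after dosing, and mention headaches on the consent form.

Your 200 mg dose is standard, but I'd wait 45 to 60 minutes to scan nearer peak levels.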